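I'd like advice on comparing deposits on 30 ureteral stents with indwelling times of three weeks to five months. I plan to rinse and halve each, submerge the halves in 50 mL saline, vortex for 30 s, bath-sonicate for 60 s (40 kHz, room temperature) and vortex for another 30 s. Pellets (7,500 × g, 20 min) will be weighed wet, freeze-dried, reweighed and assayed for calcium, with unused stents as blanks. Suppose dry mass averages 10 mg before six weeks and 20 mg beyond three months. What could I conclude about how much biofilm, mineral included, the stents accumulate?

If the twofold difference proved wrong despite clean blanks, the likeliest culprit would be extraction. Unused stents show that the procedure sheds little polymer or calcium, but they carry no deposit and cannot show what fraction is recovered.

One minute in a sonic bath plus a minute of vortexing can release loose cells and friable material. Calcium oxalate and phosphate crusts, bound with protein to the polymer, are much harder to detach, and the narrow lumen receives little shear. Substantial residue is therefore likely. Recovery also need not be constant, because older deposits may be more firmly cemented or may flake off in chunks. For illustration, recoveries of 50% early and 25% late would turn true loads of 20 and 80 mg into the observed 10 and 20 mg. Conversely, 30% and 60% would produce the same result from equal loads. Pellet calcium would miss the same residue.

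Retained saline is a smaller concern. Each 0.1 mL leaves about 0.9 mg of salt on drying, which cannot plausibly explain a 10 mg difference and can be estimated from the water lost.

The supportable conclusion is that longer-dwelling stents released about twice as much pelletable material under this treatment. The masses probably underestimate accumulation considerably, and the true ratio remains unknown. Before processing all 30, slit open several extracted stents from each duration group and inspect both surfaces. Recover the residue by scraping for dry mass, followed by acid extraction for remaining calcium. If it is substantial, apply mechanical stripping, including the lumen, to every stent.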